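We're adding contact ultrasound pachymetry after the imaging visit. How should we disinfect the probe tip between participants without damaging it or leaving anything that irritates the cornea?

Provided your probe's manual allows it, I'd wipe the tip clean, then soak it for five minutes in freshly diluted bleach at about 0.5% sodium hypochlorite. Rinse thoroughly with sterile water or saline and dry with a sterile lint-free wipe, because residue can injure the epithelium.

Immerse only the tip, use a timer as long soaks damage it, and never autoclave. Inspect for cracks or roughness before each use.

If bleach isn't permitted, ask the manufacturer and infection control about 3% hydrogen peroxide for five to ten minutes or an ophthalmic chlorine dioxide foam, rinsing just as carefully. Many manuals allow 70% isopropyl alcohol, but it is unreliable against adenovirus and must dry completely.

Postpone anyone with a red eye, and alternate two probes if soaking delays you, after checking that they agree.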